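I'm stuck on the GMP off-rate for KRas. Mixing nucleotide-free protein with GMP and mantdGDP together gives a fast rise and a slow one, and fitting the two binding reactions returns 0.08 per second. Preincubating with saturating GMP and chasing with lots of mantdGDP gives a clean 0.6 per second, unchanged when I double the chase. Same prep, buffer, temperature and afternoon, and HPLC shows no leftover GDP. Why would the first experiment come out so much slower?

The slow rise probably comes partly from KRas itself. Some nucleotide-free KRas appears to convert slowly from a non-binding state, and a two-reaction fit mistakes that for GMP release. Preincubation pulls this pool into the complex, so 0.6 per second, which survives doubling the chase, is the better estimate. Treat it as a lower limit, since GMP usually equilibrates rapidly and a protein step could limit the chase too.

To check, record mantdGDP binding without GMP for just as long. If there is a slow rise beyond what one-step binding predicts, add a reversible conversion step, starting at equilibrium. Fit this control and both experiments together by numerical integration.

If the control is clean, consider GMP rebinding. The slow rate is roughly the off-rate multiplied by the fraction of captures won by mantdGDP, so one win in seven or eight gives 0.08. A full two-reaction fit accounts for that, so check whether yours simply reports the slow phase's exponential rate. Raising the ratio of mantdGDP to GMP should then push it toward 0.6. Otherwise, suspect wrong fixed concentrations or probe constants, or poorly separated GMP on- and off-rates.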